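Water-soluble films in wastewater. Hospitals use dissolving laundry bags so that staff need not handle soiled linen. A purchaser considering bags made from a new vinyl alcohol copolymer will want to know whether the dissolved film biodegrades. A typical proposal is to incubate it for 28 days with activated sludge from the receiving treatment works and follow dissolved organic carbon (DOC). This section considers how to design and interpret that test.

Measure oxygen uptake and DOC in the same set of bottles, and base the verdict on oxygen. DOC records any departure of carbon from solution, and the customary 3-hour adsorption check covers only the start of incubation. In urban sludge, a soluble sulfonated polyester can pass that check and show over 70% removal although only about a third biodegrades. The gap is established for one polyester, so assume neither a gap nor agreement for a new vinyl alcohol copolymer.

Begin by aerating the sludge overnight and washing it with three 15-minute centrifugations at 6,000 RCF. Resuspend it in pH 7.2 mineral medium. The working range is 100–500 mg/L solids, but starting near 100 mg/L helps keep the blank within its limit. Add dissolved film to give 2.5–4 mg solids per mg DOC.

Use sealed pressure-sensor bottles with NaOH traps, which absorb carbon dioxide so that falling pressure measures oxygen consumption. The headspace must supply the film's full demand plus 1–1.3 mg oxygen per mg solids. Incubate duplicates, blanks, a reference and toxicity controls for 28 days in darkness at 22–25 °C. Determine starting and final DOC after centrifuging for 15 minutes at 6,400 RCF and filtering at 0.45 μm.

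A valid run has at least 60% reference degradation within 14 days, blanks no higher than 150 mg O₂/L, replicate relative standard deviation no higher than 20%, and a final pH of 6.0–8.5. It must also pass leak and sulfite checks.

Subtract blank oxygen uptake from test uptake and divide by the film's theoretical or measured chemical oxygen demand. Tell the purchaser that the film passes if the result reaches 60%. If it is lower despite extensive DOC loss, confirm that oxygen was not limiting and report no pass, describing the excess as removal without demonstrated mineralization.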